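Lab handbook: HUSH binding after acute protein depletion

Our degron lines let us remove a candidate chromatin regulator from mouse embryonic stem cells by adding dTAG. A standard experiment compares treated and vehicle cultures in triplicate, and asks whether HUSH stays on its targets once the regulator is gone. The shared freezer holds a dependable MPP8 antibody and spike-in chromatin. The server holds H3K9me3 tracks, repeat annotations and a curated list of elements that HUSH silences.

1. **Immunoprecipitate TASOR as well as MPP8 from every treated and vehicle culture.** This step matters most. MPP8 also associates with KRAB zinc finger–TRIM28 complexes, which can occupy elements on our curated list. Its signal can therefore increase at a true target that is losing HUSH, however well the replicates agree. Use endogenously tagged TASOR where possible, since antibodies against it perform poorly.

2. **Sort vehicle peaks into those with both proteins and those with MPP8 alone.** Expect a large minority of MPP8 peaks to lack TASOR. H3K9me3 cannot do this sorting, because many HUSH sites are unmarked and many MPP8-only sites are marked.

3. **Map TRIM28 and divide the targets by its presence.** Divide them further by H3K9me3 and repeat family. Never pool LINE-1 with LTR elements, since a loss in one can hide behind a gain in the other.

4. **Compute log2(dTAG/vehicle) on spike-in-normalized signal, by protein and class.** Base the HUSH conclusion on TASOR, the subunit specific to it. Record a negative TASOR value with a positive MPP8 value as loss of HUSH with increased independent MPP8 binding. MPP8 is an acceptable stand-in where TRIM28 is absent and the two subunits move together.

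5. **Repeat the calculation at MPP8-only peaks.** These are the internal control, because a parallel increase that coincides with TRIM28 indicates an effect outside HUSH. It does not prove that freed MPP8 has transferred between complexes.

6. **Run subunit immunoblots, a co-immunoprecipitation and a LINE-1 ORF1 blot.** The first two distinguish failed targeting from degradation or disassembly. The third tests silencing, though protein may lag behind an acute depletion.

7. **If the TASOR ChIP fails, label the result "MPP8 binding".** Mark HUSH occupancy at TRIM28-bound sites as unresolved. No general conversion exists, and the supporting evidence is limited to one cell type, so compare both subunits in each new line.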